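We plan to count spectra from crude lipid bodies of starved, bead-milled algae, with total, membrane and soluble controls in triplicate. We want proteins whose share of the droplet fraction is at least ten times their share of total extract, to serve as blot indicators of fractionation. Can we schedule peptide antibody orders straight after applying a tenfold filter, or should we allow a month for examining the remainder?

A fixed filter ahead of any direct test can remove good cases that lack the filtered property. DNA from roots, for instance, can fail absorbance purity limits and still amplify. With preparations like yours, an abundant coat protein may show no enrichment at all, which is why a search for coat proteins should admit candidates on abundance alone.

That may well happen in your samples, but it only matters if the excluded protein is one you want. You have defined your targets by enrichment itself. A coat protein with equal shares in both samples would give similar bands at equal loading, making it useless as your indicator.

Skip the extra month. Calculate the ratios, keep proteins that clear tenfold across the replicates, and schedule the orders from that list.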